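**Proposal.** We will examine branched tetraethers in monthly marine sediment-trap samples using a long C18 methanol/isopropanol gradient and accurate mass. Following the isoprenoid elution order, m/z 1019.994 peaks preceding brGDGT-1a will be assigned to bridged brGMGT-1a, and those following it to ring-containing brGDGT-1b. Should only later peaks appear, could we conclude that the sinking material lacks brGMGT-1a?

**Review.** Identity here depends on a position learned from relatives of the target. Whenever a reference point crosses between groups, their differences get left out of the prediction. Electrophysiologists meet this when adult landmarks put the polarity reversal of slow brain waves too shallow in young rats, whose synaptic currents are immature.

Your isoprenoid landmark puts the bridged lipid too early. You would declare it missing and credit its signal to brGDGT-1b, which has the same formula.

On this type of gradient, brGMGT-1a appears as a pair of peaks about 0.4 and 0.7 minutes after brGDGT-1a. Why it departs from the isoprenoid pattern is unresolved. Please acquire MS/MS on every candidate, especially in that first minute. Ready loss of a whole alkyl chain indicates brGDGT-1b, and suppressed loss indicates the bridge. Before claiming absence, check your assignments by running a characterised extract in both normal and reversed phase.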